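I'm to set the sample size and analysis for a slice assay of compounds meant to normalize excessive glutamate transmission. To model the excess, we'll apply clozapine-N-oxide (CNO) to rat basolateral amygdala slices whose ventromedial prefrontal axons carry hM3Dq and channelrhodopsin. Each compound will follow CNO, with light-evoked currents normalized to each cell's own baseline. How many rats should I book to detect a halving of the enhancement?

Uneven opsin expression would ordinarily be the first concern, but normalizing within cells largely deals with it.

The calculation, though, takes for granted an enhancement predicted from another region of the neuron. Making a cell body more excitable and making its endings release more are separate things, and a receptor that does the first may do the reverse of the second. No amount of replication repairs a wrong sign.

These slices hold only the prefrontal axons. If CNO depresses their output, there will be no excess to normalize. A compound that lowered the current further could then be scored as a rescue, and a one-sided test for enhancement would hide the depression as a null result.

For this projection, my provisional forecast should actually be a fall to about two-thirds of baseline, because hM3Dq on these terminals can suppress transmission. The data are sparse, the mechanism is unknown and laboratories disagree, so I need our own estimate.

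I'll book only a pilot for now, including channelrhodopsin-only rats, with six weeks for expression. We'll set responses near 100 pA so that they can move either way, record five stable minutes, and add 10 μM CNO alone. Using the final five minutes, I'll calculate 100 × (CNO − baseline)/baseline and test it two-sided. If there is an increase that controls lack, its size and variation between rats will set the main study's numbers. Otherwise we need another model of excess transmission before ordering animals.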